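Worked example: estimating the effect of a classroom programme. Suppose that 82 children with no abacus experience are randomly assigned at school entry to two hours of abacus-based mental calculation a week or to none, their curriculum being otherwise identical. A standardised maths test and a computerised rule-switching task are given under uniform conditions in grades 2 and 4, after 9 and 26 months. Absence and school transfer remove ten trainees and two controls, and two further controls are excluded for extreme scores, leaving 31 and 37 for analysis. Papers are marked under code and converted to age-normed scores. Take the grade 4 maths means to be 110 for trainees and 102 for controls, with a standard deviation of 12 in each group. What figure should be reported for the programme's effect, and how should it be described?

The difference in means is 110 − 102 = 8 points, or 8/12 ≈ 0.67 standard deviations. Its standard error is 12 × √(1/31 + 1/37) ≈ 2.9, giving a 95% confidence interval of about 2 to 14 points.

Could the trainees simply have been abler or keener to begin with? Random assignment leaves only chance differences at entry, and the interval already allows for those. Dropout is a separate matter, since ten of 41 trainees are missing against four of 41 controls, and losing weaker trainees would inflate the gap.

Suppose the missing trainees would have averaged half a standard deviation below those who stayed, while the missing controls resembled their group. The gap would shrink by 6 × 10/41, or about 1.5 points. Even a full standard deviation would leave a gap of about 5. To erase it, those ten would have to average about 77, nearly three standard deviations below their fellow trainees, which is implausible for children lost through absence and school moves. Dropout could trim the estimate, but is very unlikely to explain it.

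The comparison was with no added activity, so the effect belongs to the programme as a whole. Report that, among children followed to grade 4, the programme raised maths scores by an estimated 8 points (95% confidence interval about 2 to 14), or roughly two-thirds of a standard deviation.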